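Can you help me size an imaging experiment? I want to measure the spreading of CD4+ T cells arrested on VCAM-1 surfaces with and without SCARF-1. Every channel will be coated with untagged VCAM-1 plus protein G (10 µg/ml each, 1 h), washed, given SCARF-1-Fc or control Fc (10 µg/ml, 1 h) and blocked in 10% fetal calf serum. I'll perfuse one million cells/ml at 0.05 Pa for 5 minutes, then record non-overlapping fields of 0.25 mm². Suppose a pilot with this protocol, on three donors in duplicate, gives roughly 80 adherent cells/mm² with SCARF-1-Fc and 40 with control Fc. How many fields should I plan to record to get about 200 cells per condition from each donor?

Let's start with what one field holds. At 0.25 mm², we expect 20 cells on SCARF-1-Fc and 10 on control Fc, so 200 cells takes 10 and 20 fields respectively.

Now we ask what else differs between the surfaces. Could the two Fc proteins leave different amounts of VCAM-1 available? It is untagged and goes down first, so it does not compete with them for protein G. Any remaining coating difference is already included in densities measured with this same protocol, and cannot upset our arithmetic.

Timing deserves a little care, because cells keep spreading after arrest. If twice as many control fields took several minutes longer to record, we would be comparing older contacts with younger ones. With a quick scan that difference is small, and recording the same positions on the same schedule removes it.

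So we need about 10 fields with SCARF-1-Fc and 20 with control Fc per donor, in total across any duplicate channels. In practice, we can record 25 fields for both at a matched time after perfusion. That gives roughly 500 and 250 cells, leaving room for touching cells, edge exclusions and a somewhat less adhesive donor.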